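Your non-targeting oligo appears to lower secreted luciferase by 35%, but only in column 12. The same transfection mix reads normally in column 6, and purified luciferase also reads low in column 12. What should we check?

Check the plate reader and substrate dispensing first. Purified luciferase also reads low there, so this is a positional measurement artifact, with no evidence of oligo activity.

Fill a plate with one premix of enzyme and glow substrate, read it, then rotate it 180 degrees and reread. If the dip stays on the same side of the instrument, check plate definition, seating and optical alignment. Reverse the read order too, since signal decay penalizes the last column and calls for a fixed delay after substrate addition.

If the premix reads evenly, suspect short substrate delivery, and check tips, reservoir volume or injector supply. If the dip follows the wells, try a fresh plate equilibrated to room temperature.

Until it's fixed, fill column 12 with buffer and rerun affected samples in interior wells.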